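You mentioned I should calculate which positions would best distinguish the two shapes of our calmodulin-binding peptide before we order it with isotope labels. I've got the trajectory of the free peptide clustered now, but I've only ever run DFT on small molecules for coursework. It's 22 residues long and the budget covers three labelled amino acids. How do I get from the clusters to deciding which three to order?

Use an empirical predictor such as SPARTA+ or SHIFTX2. For standard amino acids, these are much faster than DFT and usually at least as accurate for backbone shifts.

First decide which clusters represent your two shapes. If one is the bound helix, the free trajectory may barely visit it, so use a simulation based on the complex. Export 200 to 500 well-spaced frames per shape as PDB files, rather than just the cluster centres. Predict their shifts, turning off the sequence homology component if you use SHIFTX2, and average by atom within each shape.

Rank residues by their alpha carbon and carbonyl differences. Both typically rise by about 2 to 3 ppm from coil to helix, while prediction errors are around 1 ppm. Favour differences above 1.5 ppm that persist in both halves of the trajectory. Nitrogen predictions are too uncertain to drive the choice.

Order three high-ranking residues with uniform carbon-13 and nitrogen-15 labels, spread across the changing region and avoiding the two residues at either end. Different amino acid types make assignment easy, and alanine, leucine, valine and phenylalanine are usually affordable. If nothing stands out, choose from the middle of the expected helix.

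Before ordering, try a natural abundance carbon HSQC on any unlabelled peptide you have, at 1 mM or more, to check the free state predictions.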